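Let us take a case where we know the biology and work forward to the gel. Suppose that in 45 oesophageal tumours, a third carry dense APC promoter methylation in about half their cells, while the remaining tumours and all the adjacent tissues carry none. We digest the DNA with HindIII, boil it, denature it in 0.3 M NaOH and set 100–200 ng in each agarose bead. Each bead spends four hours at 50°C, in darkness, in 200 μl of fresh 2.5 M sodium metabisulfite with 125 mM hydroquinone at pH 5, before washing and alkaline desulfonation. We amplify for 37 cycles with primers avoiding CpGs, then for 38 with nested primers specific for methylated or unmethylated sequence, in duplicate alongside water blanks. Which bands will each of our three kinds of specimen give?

I first ask what else each step does to the DNA. HindIII's site contains no CpG, so it cuts regardless of methylation, and I assume it lies outside the amplicon. Boiling and alkali separate the strands without removing methyl groups. Agarose keeps them apart while admitting reagent, and hydroquinone and darkness limit oxidation. Washing and desulfonation remove what would otherwise stall the polymerase.

Warm, acidic bisulfite also breaks DNA. However, each bead holds roughly 15,000–30,000 cells' worth, so even 99% loss leaves hundreds of templates, far too many for a half-methylated population to vanish.

My more serious worry is that 75 cycles could turn unconverted DNA or mispriming into a false methylated band, which water blanks would not reveal. But four hours in about 5 M bisulfite should convert separated strands almost completely. A false template would need several particular CpGs to escape conversion while still matching outer primers designed for converted DNA. With discriminating inner primers, I would expect stray bands to be occasional at most.

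I therefore expect both methylated and unmethylated bands from the 15 methylated tumours, since their other cells supply unmethylated template. The remaining 30 tumours and all adjacent tissues should give only the unmethylated band, and the blanks should be empty. After so many cycles, brightness will not measure the methylated fraction.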